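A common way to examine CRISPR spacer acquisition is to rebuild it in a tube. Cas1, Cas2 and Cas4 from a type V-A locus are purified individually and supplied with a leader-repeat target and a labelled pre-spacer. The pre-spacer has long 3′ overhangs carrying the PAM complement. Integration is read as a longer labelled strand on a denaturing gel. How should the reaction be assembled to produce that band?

Work backwards from the band. Full-site integration favours pre-spacers 27–29 nucleotides long overall, with overhangs of 4–6, so longer ones must first be trimmed by Cas4. The yield therefore depends on trimming followed by joining.

Joining requires Cas1. However, with separately purified type V-A proteins, Cas1 can shut off Cas4, although it activates Cas4 in some type I systems. Mixing everything together then makes trimming negligible, and no detectable product follows. Trimming must therefore happen before Cas1 arrives.

1. Incubate 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C, in magnesium buffer containing DTT. Nanomolar Cas4 is unlikely to suffice.
2. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin target for 30 minutes at 30 °C.
3. Stop with EDTA and proteinase K.

Free Cas4 can also destroy the substrate, so titrate dose and time until shortened DNA persists. A co-expressed, co-purified complex is the alternative. The evidence is qualitative and from one system, so run both orders side by side.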